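## HRP can label matrix far from its bait

In Drosophila follicle cells, standard horseradish peroxidase (HRP) proximity labelling, using 500 µM biotin-SS-tyramide for one minute, marks mainly the basement membrane even when the bait is apical or lateral. The strongest signal lies micrometres from the bait, and local labelling is much weaker. A pull-down would therefore risk reporting distant matrix proteins as neighbours, despite blank no-enzyme and no-substrate control images.

One possible explanation is that excess radicals saturate nearby targets and diffuse onward to the matrix. This isn't established, and a little stray HRP beside the matrix could instead be labelling it locally. Reducing substrate or reaction time helps either way.

## Bring the label back to the bait

1. For apical or lateral baits in dissected egg chambers, use 10 µM biotin-SS-tyramide. Incubate for 30 minutes, then react for one minute with 1 mM hydrogen peroxide. This puts the label at the bait, whereas 50 µM is still too much for an apical bait.
2. Alternatively, keep 500 µM and quench after 15 seconds. An apical bait then gives predominantly apical labelling.
3. Titrate again when the bait or preparation changes. In whole ovaries, 40 µM is workable for apical or lateral baits and 80 µM for a basement-membrane bait, though neither is shown to beat 500 µM.
4. For baits passing through the Golgi, use 5 µM biotin-phenol, which labels at the bait. At 30 µM, label can appear mainly on the plasma membrane, possibly from bait already there.

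## Check other tissues by imaging

With your own bait and preparation, compare 500, 50 and 10 µM for one minute, and 500 µM for 15 seconds. Include no-enzyme and no-substrate controls. Co-stain bait and biotin, and image the full depth without saturating the detector.

If controls are positive, address that background first. Adopt a condition that puts most biotin at the bait, since faint overlap isn't enough. If none does, go milder or look for stray enzyme. This tests the mismatch and the fix, not the cause.

## When standard labelling will do

The mismatch and its correction are known for overexpressed HRP membrane baits in one fly epithelium, at confocal resolution. Whether they extend to other tissues, endogenous expression, APEX2 or biotin ligases isn't established, nor is the effect of milder conditions on protein yield or proteomic specificity.

A basement-membrane bait is an exception: standard conditions mark its own compartment, although that doesn't demonstrate nanometre proximity.

Keep standard conditions if such marking is all you need, or if imaging already shows biotin at the bait and little elsewhere. Otherwise, reduce substrate or time until it does.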